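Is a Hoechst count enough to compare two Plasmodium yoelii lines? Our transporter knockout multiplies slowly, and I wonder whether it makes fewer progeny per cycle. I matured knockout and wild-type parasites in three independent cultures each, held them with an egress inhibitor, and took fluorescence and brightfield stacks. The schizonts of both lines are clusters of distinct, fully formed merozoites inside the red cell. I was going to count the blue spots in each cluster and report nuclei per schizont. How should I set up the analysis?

Yes, counting the spots is appropriate for these samples.

DNA spots become misleading when schizonts arrest before segmentation. The parasite pulls its chromosome sets apart inside a closed nuclear envelope, and it completes the last nuclear division as merozoites form. A cell stuck before that point can show many spots in relatively few nuclei. You would then count Giemsa nuclei and Hoechst foci separately, and image the envelope before making a firm claim.

Both of your lines, however, contain distinct, fully formed merozoites. Each has one nucleus with one genome, so you can proceed in the usual way.

1. Code the image files so that you do not know which line you are scoring.
2. Choose fields by a fixed rule and include every intact schizont in them. Leave out ruptured cells, cells cut off by the image boundary, and red cells holding more than one schizont.
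3. Move through the whole stack and mark each spot once. A flat projection can hide one nucleus behind another.
4. Score about 100 schizonts per line from each culture as a starting sample. If you use software, keep its settings fixed and check a subset by eye.
5. Calculate the mean for each culture, and plot those means over the individual counts.
6. Compare the lines using the cultures as your replicates, and report the difference with a confidence interval.

Label the axis "nuclei per segmented schizont", and give the duration of the egress block in your methods. A lower count in the knockout would support your idea that it produces fewer progeny. If the counts are similar, look next at cycle length, release or invasion, since any of these could also slow multiplication.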